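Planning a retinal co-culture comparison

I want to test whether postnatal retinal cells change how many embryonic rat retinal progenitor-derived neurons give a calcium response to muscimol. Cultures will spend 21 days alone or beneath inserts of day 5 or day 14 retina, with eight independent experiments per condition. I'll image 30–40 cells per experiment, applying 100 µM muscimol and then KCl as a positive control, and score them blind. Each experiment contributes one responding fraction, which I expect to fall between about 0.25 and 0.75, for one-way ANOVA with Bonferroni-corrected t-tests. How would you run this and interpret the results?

Bounded fractions cause trouble mainly when they pile up near zero or one. With 35 cells, the binomial standard deviation is about 0.085 at a fraction of 0.5 and 0.073 at 0.25 or 0.75. Those distributions are nearly symmetric with similar spreads, so with eight experiments per group, non-normality is very unlikely to manufacture significance.

The inserts could also change which cells survive and respond to KCl, so the denominator need not be equivalent across conditions. That affects the explanation, but it would not invalidate a difference in responding fraction. Record neuronal density and insert viability before attributing one to maturation or age-specific secretion.

Your analysis is sound as planned. Use a fixed response threshold, wash between stimuli, and divide muscimol responders by KCl-responsive cells. Run the ANOVA with eight values per condition, including preparation as a block if conditions share one, then test the three pairs at 0.0167 each and report differences with confidence intervals. Assuming a between-experiment standard deviation of roughly 0.12, you should reliably detect differences of about 0.2. A significant result means co-culture changes the proportion of neurons giving a muscimol calcium response, while a null result leaves smaller effects open.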